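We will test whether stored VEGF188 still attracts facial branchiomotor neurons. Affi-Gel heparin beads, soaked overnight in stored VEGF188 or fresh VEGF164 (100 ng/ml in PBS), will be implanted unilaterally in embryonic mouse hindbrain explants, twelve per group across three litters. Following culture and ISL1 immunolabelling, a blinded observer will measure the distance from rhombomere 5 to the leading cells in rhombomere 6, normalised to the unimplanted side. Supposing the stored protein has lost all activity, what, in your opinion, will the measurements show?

Facial branchiomotor neurons migrate caudally from rhombomere 4, through rhombomere 5 and into rhombomere 6. A bead releasing active VEGF164 attracts them and advances the leading cells on that side. Using the opposite side as the reference removes most variation in embryonic stage and explant health.

The main question is whether a heparin bead without active protein could alter migration, either by obstructing cells or by binding endogenous factors. A small local disturbance is possible, but the bead supplies no attractant of its own and is unlikely to produce a consistent advance. Both groups also undergo the same implantation, and the fresh VEGF164 establishes that the explants can respond. Twelve explants per group with blinded scoring is a reasonable design for detecting a clear difference.

I expect the stored VEGF188 group to show essentially symmetrical migration, with implanted-to-unimplanted ratios scattered around 1. The fresh VEGF164 group should average above 1, with the leading cells drawn further towards the bead.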